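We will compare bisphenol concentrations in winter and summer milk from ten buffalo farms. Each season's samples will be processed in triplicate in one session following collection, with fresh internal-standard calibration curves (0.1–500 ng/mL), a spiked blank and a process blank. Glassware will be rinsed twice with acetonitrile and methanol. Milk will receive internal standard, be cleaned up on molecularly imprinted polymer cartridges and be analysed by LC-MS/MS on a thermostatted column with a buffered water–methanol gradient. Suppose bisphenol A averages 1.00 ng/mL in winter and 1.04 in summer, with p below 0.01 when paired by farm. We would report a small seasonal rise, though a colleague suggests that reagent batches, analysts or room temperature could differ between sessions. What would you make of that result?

The difference is 0.04 ng/mL, or 4%, and each season was measured in its own session. Any error shared across a session therefore looks exactly like a seasonal effect.

Could your colleague's factors produce that much? The internal standard should cancel most changes in recovery and ionisation, and the thermostatted column limits temperature effects. However, neither corrects a slightly different preparation of the calibrants or extra BPA from a new reagent batch. Fresh curves commonly differ by a few percent, especially near the bottom of such a wide range, and one spiked blank and one process blank per session cannot reliably resolve so small a shift. Pairing does not help, because a calibration offset moves all ten farms together and can readily give p below 0.01.

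To settle it, reanalyse retained aliquots from both seasons, interleaved in one session against one curve. Until then, report similar concentrations in both seasons, with a 4% difference that cannot be distinguished from variation between sessions.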